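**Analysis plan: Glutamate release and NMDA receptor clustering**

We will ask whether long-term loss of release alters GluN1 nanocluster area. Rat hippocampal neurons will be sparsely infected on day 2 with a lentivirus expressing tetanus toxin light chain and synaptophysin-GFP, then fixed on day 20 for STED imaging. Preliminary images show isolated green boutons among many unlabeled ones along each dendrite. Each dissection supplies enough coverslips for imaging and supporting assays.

**Primary comparison.** We will compare GFP-positive synapses in toxin cultures with GFP-positive synapses in reporter-only cultures. Unlabeled neighbors are unreliable controls because the toxin acts catalytically and can eliminate intact VAMP2 where GFP is undetectable. With a fraction f of controls silenced, the measured effect is about (1 − f) times the real one. Neither stricter gating nor more synapses removes this bias.

**Allocation.** Sister coverslips will receive the toxin virus or a matched reporter-only virus on the same day, at doses giving similarly sparse labeling.

**Selection.** An analyst blind to treatment will accept only unambiguous contacts from GFP-positive boutons, so both arms sample the neuron types the virus favors. Receiving cells must lack somatic and dendritic GFP, reducing the risk of postsynaptic toxin.

**Model.** Mean nanocluster area per coverslip will be modeled with virus as the treatment and dissection as a block. We will report the difference and its confidence interval.

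**Validation.** Parallel coverslips will be stained for bassoon and uncleaved VAMP2, with terminals chosen while VAMP2 is hidden. Depolarization-evoked FM dye loading will test the release block. Any developmental claim will also require confirming the block before synaptogenesis.

**Neighbor check.** Evidence for unlabeled silent terminals is qualitative and comes from one culture system, so we will estimate their frequency ourselves as f ≈ (q − b)/(s − b). These terms are the VAMP2-negative fractions among GFP-negative terminals in toxin cultures (q), GFP-positive terminals in those cultures (s), and terminals in toxin-free cultures (b).

**Interpretation.** We will compare overall activity between arms, recognizing that separate cultures cannot alone establish synapse specificity. A secondary neighbor comparison will support a null only if f is demonstrably small. A difference between neighbors would remain informative, since contamination works toward zero.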